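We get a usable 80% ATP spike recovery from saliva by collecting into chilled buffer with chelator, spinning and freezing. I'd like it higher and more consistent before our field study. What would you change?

The change most likely to help is denaturing the enzymes at collection, because cold and chelator only slow ATP breakdown. A steady 80% is already respectable, though, so judge changes mainly on consistency.

For total ATP, mix saliva immediately with cold perchloric acid to about 0.4 M, spin, neutralise with potassium carbonate and freeze. Four volumes of cold methanol is an alternative that suits LC-MS. Both release ATP from cells and bacteria, so for extracellular ATP, keep your chilled chelator, spin within a fixed five to ten minutes and quench the supernatant.

First, find the missing 20% by splitting saliva from five or six people and spiking at different stages:

- Low recovery from a spike added just before reading means assay interference. Dilute further or use matrix-matched standards, and with luciferase make sure that magnesium exceeds the chelator.
- Extra loss from a spike added before freezing points to storage or thawing. Use dry ice and single-use aliquots, then store at −80 °C.
- Further loss from a spike added at collection points to early breakdown, so shorten the wait before quenching. If your chelator is EGTA, try 5 mM EDTA, since removing calcium while leaving magnesium can sustain or even speed ATP breakdown. This varies between systems, so compare recoveries in your saliva.

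In the field, collect passive drool at a consistent time, an hour after food or brushing, and weigh the tubes so that you know each dilution. If quenching is impractical or no better, keep your method and carry spiked controls through the whole journey.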